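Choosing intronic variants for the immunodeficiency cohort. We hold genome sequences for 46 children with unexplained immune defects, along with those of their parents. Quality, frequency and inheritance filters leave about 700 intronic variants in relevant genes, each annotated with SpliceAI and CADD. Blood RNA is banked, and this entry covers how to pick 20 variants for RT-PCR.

These scores come from general models that often miss damage to the branchpoint, the intronic base that initiates lariat formation. A damaging variant can score zero in SpliceAI, so relaxing the cutoff cannot rescue every case. Alongside general prediction, do the following.

1. Run all 700 through BPHunter, including predicted branchpoints, because experimental maps are incomplete.
2. Keep substitutions and deletions touching a branchpoint or the two bases upstream in transcript orientation, with BPHunter scores of at least 3 out of 10. Check whole deletion spans, since a deletion may start elsewhere.
3. Put whole-motif deletions and changes at the branchpoint or −2 first, because these most impair recognition. Favor an intron's sole branchpoint, which has no known backup.
4. Separately flag new acceptor dinucleotides between the branchpoint and natural acceptor. Even weak ones can disturb splicing, and overlap misses them.
5. Reserve slots for both classes according to segregation and phenotype. Never re-sort by SpliceAI, which would bury them again.
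6. Confirm that published variants of both classes are recovered, because the gain over permissive cutoffs is unmeasured.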